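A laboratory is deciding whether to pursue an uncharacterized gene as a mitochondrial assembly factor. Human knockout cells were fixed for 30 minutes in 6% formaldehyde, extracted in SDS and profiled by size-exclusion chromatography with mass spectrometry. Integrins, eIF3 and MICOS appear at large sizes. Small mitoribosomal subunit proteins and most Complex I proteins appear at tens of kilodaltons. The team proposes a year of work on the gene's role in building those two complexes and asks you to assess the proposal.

**1. Do these profiles justify the project?**

They do not, because normal cells would be expected to look the same. Subunits stay together in SDS only when covalently joined. Even strong formaldehyde treatment can fail to secure the small mitoribosomal subunit, which lies in the matrix, and Complex I, which protrudes into it. Survival of integrins, eIF3 or even inner-membrane MICOS does not establish crosslinking in the matrix. The evidence covers few complexes, and whether reagent access or chemistry is responsible is unknown, so the team should check its own parental line.

**2. How should the team establish what its assay can detect?**

Begin with a formaldehyde titration in parental cells. On immunoblots, most tubulin should exceed dimer size, while most GAPDH should be no larger than a tetramer. Since these report on the cytosol, include known matrix complexes too.

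Extract both lines in 4% SDS without exceeding 37 °C. Fractionate in 0.2% SDS on a 1,000 Å column calibrated in that buffer, and only then reverse the links at 95 °C.

For every peak, calculate apparent mass divided by monomer mass. A complex whose members all lie near one has probably dissociated. Omit void peaks and ratios up to about two when inferring interactions. Calculate the median pairwise Pearson correlation among subunits, but read it together with peak position, because monomers of similar mass overlap anyway.

**3. Which result should decide the investment?**

The deciding result is a native separation of parental and knockout extracts. If both contain comparable amounts of intact complexes, the monomers probably reflect insufficient crosslinking and give no support to the proposal. If assembled material is depleted only in the knockout, the gene merits follow-up, starting with re-expression. Different fixative concentrations or NHS-diazirine reagents could be explored, but they are unproven remedies, so the decision should rest on native data.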